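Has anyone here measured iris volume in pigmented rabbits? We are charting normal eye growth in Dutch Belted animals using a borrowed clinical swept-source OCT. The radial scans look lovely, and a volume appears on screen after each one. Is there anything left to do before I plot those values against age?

Yes, edit the outlines. Even on lovely scans, software often drops the pigment-obscured iris root and the pupil margin, costing up to roughly a tenth of the volume in people. On each slice, extend the iris to the ciliary body junction first, then to the pupil edge and back surface. Get a second opinion, and recompute V ≈ (π/N) Σ(area × centroid distance from the axis) across both halves of all N slices. The loss in rabbits may differ, so compare edited and original values at each age before adopting any offset.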